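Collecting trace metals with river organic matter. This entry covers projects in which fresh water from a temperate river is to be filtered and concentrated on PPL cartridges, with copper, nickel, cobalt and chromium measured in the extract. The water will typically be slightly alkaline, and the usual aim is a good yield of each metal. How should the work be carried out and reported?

Loading pH is the main decision. Leaving river water near pH 8 to preserve its complexes sacrifices yield, since pH 2 gives approximately twofold more copper and nickel, fourfold more cobalt and tens of times more chromium.

1. Confirm that yield is the goal. Projects on acid-labile complexes, or on the fraction extractable at ambient pH, must use natural pH because acid changes what they measure.
2. Confirm the water type. The gain is known for temperate rivers in summer, with around 400 µmol/L of dissolved organic carbon. Test first for naturally acidic, humic, low-carbon or polluted water, for seawater, and for other sorbents or metals such as iron. At mid-estuarine salinities of about 17–18, keep natural pH for copper and nickel, which gain nothing from acid there, but acidify for cobalt.
3. Filter at 0.7 µm and lower the pH to 2 with trace-metal-grade HCl. This retains about four times more organic carbon, and the additional ligands probably account for some of the additional metal.
4. Pass 500 mL through 200 mg of PPL and elute with about 1 mL of methanol. Expect about a third of the carbon and a tenth or less of the copper and cobalt, so do not treat the extract as a measure of total dissolved metal.
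5. Extract one representative water in replicate at both pH values. Judge each element separately, because the gains differ and acid can reduce the recovery of copper complexes.
6. Correct each treatment with blanks at its own pH, as chromium blanks can be large.
7. Where organic binding is of interest, process acidified organic-free water and acidified sample with and without added inorganic metal. If the addition is retained from organic-free water, PPL is capturing inorganic metal. If it is retained only from the sample, binding may be forming after acidification.
8. State the loading pH with every result, since greater recovery does not establish that native complexes were preserved. For routine river work, load acidified and report "metal extractable by PPL at pH 2".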